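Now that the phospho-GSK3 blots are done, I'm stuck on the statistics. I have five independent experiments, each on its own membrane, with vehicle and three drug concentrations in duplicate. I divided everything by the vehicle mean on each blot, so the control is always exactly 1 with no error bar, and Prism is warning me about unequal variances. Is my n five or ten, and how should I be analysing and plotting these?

Your n is five. The duplicates are technical replicates, so average them to give one value per condition per experiment. The warning arises because setting every control to 1 removes its variance, and the fix is to analyse the values from before that step.

For each lane, divide phospho-GSK3 by total GSK3 (or your loading control if you have no total), keeping the alpha and beta bands separate. Take log2 of these ratios and average the duplicates. Enter them in a Prism Column table with five rows for experiments and four columns for treatments. Run a repeated measures one-way ANOVA, matched by row, followed by Dunnett's comparisons against vehicle. The logs turn membrane-to-membrane scaling into a constant offset, which the matching removes. I'd keep the Geisser-Greenhouse correction on, and use the mixed-effects option if a value is missing.

If your main question is whether the effect grows with dose, a test for linear trend is a good alternative, provided the doses are in order and sensibly spaced. Choose it before looking at the P values. Three concentrations are too few for a reliable EC50.

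If you only have the normalised values, take their logs and run a one-sample t test against zero for each dose, with Holm correction for the three comparisons. Avoid switching to a Wilcoxon test, since with five pairs it cannot reach a two-sided P below 0.05.

For the figure, fold change over vehicle is fine. Show the five points at each dose on a log2 axis, with one colour per experiment, the geometric mean and its 95% confidence interval, and a dashed line at 1 for vehicle. Raising 2 to the power of the Dunnett differences (drug minus vehicle) and their limits gives reportable fold changes with adjusted intervals. State in the legend that there were five independent experiments in duplicate and that statistics used log-transformed ratios before normalisation to vehicle.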